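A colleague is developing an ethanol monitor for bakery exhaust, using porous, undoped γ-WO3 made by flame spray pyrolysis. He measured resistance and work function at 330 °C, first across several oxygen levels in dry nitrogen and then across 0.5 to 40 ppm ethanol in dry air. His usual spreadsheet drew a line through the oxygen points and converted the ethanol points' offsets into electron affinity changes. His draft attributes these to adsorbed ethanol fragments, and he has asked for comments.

The film is flame-made, undoped γ-WO3, whose oxygen response can be non-monotonic, perhaps because molecular oxygen adds dipoles. His offsets could therefore be artifacts of the line. He should keep it only if R and φ both rise reversibly with oxygen and ln R is linear in φ. Otherwise, he should leave those points unfitted and fit ethanol alone to ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. If straight, that line better describes transduction, with m near one consistent with depletion control. Affinity changes then warrant only a range over plausible reference slopes.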